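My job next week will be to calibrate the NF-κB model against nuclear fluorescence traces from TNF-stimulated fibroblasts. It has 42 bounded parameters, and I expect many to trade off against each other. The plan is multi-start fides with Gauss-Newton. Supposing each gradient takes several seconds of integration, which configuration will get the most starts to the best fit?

Factorizing a 42 × 42 matrix is trivial next to that integration, so my instinct is to solve every trust-region subproblem exactly. But cheap algebra doesn't make it the better choice. With Gauss-Newton in fides, models of this sort usually get more successful starts per gradient evaluation from the two-dimensional solver. Greater sensitivity of exact steps to Hessian errors is one candidate reason, still unconfirmed.

I'll therefore set the subspace to two dimensions, so each step minimizes the bound-scaled quadratic over just the gradient and Newton directions, within the radius. I'll also allow multiple reflections and resist widening sensible bounds.

I need my own check, because labs don't all get the same answer. I'll draw 100 starts once and feed them to both solvers under identical options. Anything ending within two negative log-likelihood units of the best across both batches counts, and I'll draw more if hardly any do. Then I'll look at the counts and the counts per gradient evaluation. Short of a decisive lead for exact solving, the production run gets the two-dimensional solver.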